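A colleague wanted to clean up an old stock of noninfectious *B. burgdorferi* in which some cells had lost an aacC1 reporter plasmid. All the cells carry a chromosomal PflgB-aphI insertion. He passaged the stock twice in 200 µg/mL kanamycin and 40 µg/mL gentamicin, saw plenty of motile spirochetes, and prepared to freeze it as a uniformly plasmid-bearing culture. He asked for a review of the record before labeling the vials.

These passages may not have removed the plasmid-free cells. Their PflgB-aphI cassette can increase gentamicin's minimum inhibitory concentration approximately fourfold, to around 80 µg/mL, leaving them able to multiply at 40.

He should first find the concentration that stops the aphI-only parent in a twofold dilution series. He should then repassage the stock at or above that concentration, using no less than 80 µg/mL gentamicin and unchanged kanamycin. An equally dense parent culture must fail to grow alongside it. After that, he can confirm the plasmid by PCR and freeze.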